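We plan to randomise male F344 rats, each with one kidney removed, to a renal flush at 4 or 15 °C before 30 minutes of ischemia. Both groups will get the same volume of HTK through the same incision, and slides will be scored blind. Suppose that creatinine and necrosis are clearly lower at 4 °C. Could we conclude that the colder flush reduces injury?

Replacing blood in order to cool an organ always raises the question of what replaces it. Unbuffered salt solution probably promotes swelling when ion pumps fail, which may be why saline, at either of your temperatures, can harm rat kidneys more than warm clamping. Labs differ on that, so saline users should check it.

You aren't using saline, however, or comparing with unflushed kidneys. HTK is a buffered, low-sodium preservation solution, with which 4 °C is expected to work better, and your groups differ only in temperature.

So yes, go ahead and take the ordinary reading. Report the difference with its confidence interval, as a benefit of 4 over 15 °C with HTK.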